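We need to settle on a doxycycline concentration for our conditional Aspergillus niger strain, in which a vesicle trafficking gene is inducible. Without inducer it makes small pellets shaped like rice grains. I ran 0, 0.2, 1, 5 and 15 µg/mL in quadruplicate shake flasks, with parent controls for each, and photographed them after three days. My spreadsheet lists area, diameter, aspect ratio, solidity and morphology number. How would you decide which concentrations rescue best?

Rank the concentrations on diameter, aspect ratio and pelleted percentage individually, each expressed as a gap from the parent given the same doxycycline. Get the percentage from 100 × pellet area / total fungal area, confirming on the photographs that debris and mats are not being counted as pellets.

Sorting by morphology number is tempting, but it is blind to size and works out near (solidity/aspect ratio)^1.5. As your rice grains fill out, normal filaments may emerge in clumps and make the perimeter uneven. The resulting loss of solidity can erase the credit for becoming rounder, so a substantially rescued culture scores like an uninduced one.

Next, chart solidity by itself. If it heads away from the control while other traits approach it, use microscopy to tell vigorous filaments from injury or poor thresholding. The clump explanation has only slim, visual support, so confirm it in this strain. Leave solidity out unless it visibly follows rescue.

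Then compare successive concentrations using intervals from your four flasks, and verify the order with young hyphal length and length per branch on plates. State any ties, conflicting traits and persistent defects alongside your choice.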